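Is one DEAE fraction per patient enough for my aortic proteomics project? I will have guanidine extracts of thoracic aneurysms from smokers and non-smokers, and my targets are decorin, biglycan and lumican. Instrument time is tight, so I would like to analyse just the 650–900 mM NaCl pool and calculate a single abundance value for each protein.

Yes, that will do. The late pool misleads when someone wants total versican or aggrecan G1 from aneurysm tissue, because it leaves out versican's cleaved G1 fragment and probably aggrecan's as well. Your three targets have no G1 domain, and both late-peak enrichment and whole-protein values work for them in aneurysmal aorta. Switching to crude extract would only sacrifice that enrichment.

Locate the peak by absorbance at 280 nm and dimethylmethylene blue, deglycosylate and digest it, and compare smokers with non-smokers using one value per protein.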